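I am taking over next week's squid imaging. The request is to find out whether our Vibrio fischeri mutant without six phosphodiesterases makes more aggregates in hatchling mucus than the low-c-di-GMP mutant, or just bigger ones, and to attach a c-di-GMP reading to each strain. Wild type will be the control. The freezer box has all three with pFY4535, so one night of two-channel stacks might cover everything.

That box won't be enough. The high mutant with pFY4535 turns up in squid as small, diffuse groups, whereas with constitutive GFP it builds proper aggregates. I would be counting and sizing something that depends on the label, then blaming the genotype. The sensor's good behavior in culture doesn't help me here, and I needn't spend hatchlings rediscovering the problem.

So I need all three strains with just pVSV102, in animals of their own. I'll match doses across the groups, image at 3 hours, and log the number of aggregates per animal and the area of each. An animal without any goes down as zero. Those data will answer the question of more versus bigger.

What can I deliver for c-di-GMP? For wild type and the low mutant, I'll give background-corrected TurboRFP over AmCyan, provided their aggregates look like their GFP counterparts. The high mutant's loose groups may not stand for its normal aggregates, so its host entry stays blank. Today I'll start preparing the three GFP strains.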